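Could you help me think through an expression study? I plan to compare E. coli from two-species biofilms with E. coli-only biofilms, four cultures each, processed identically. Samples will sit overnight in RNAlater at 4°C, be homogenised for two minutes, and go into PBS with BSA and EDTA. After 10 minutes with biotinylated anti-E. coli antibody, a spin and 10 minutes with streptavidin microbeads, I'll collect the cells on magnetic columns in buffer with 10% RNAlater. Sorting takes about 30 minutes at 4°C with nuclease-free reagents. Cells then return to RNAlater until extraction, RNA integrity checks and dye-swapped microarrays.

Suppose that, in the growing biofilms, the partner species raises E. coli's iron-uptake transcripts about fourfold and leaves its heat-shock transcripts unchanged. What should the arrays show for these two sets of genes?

The step to examine is the half hour outside full-strength RNAlater. In growing E. coli, most mRNAs have half-lives of a few minutes, so 30 minutes of normal turnover could erase a fourfold difference. Your cells, however, will have spent the night in concentrated salt, which penetrates them and inactivates enzymes, before being homogenised. Some activity could return on dilution, but cold alone should slow turnover roughly tenfold or more, and the cells have little means of resuming transcription. EDTA could in principle induce iron-uptake genes in both groups and narrow the gap, but that needs active cells, as would a heat-shock response to shear. Any residual decay should be similar in both groups and largely cancel in the ratios.

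Partner RNA could also carry over and cross-hybridise. If contamination is a few percent, and only some of that binds your probes, it is far too little to hide a fourfold change.

You should therefore see iron-uptake transcripts about fourfold higher in the two-species biofilms, a log2 ratio near 2 or slightly less because arrays compress ratios. Heat-shock transcripts should have log2 ratios near zero.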